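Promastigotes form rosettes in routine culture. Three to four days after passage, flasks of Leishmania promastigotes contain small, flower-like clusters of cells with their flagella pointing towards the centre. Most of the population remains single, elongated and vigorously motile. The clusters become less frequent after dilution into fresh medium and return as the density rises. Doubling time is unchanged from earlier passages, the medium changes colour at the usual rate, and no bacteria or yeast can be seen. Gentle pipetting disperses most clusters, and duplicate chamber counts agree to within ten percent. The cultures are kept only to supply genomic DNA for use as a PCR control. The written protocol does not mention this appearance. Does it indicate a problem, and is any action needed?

No, this is normal, and no action is needed. Leishmania promastigotes commonly form rosettes with their flagella towards the centre, particularly as cultures become denser. With unchanged growth, good motility and agreeing counts, these are healthy cultures and entirely suitable for genomic DNA.

Keep passaging and harvesting as usual, pipetting gently before counting. It is worth adding a line and a photograph to the protocol so that the next person recognises the appearance.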